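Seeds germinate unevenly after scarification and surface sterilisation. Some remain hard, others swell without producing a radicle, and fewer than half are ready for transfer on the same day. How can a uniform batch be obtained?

Uneven scarification is the likeliest cause. Hard seeds have not been breached, while those that swell and stall are either dormant or injured, often by acid or bleach entering the coat. The following conditions suit Medicago and similar small legumes.

For small batches, nick each seed away from the radicle or rub gently with fine sandpaper. For larger ones, test 5, 8 and 12 minutes in concentrated sulfuric acid, using dry seeds, a fume hood and acid protection. Drain thoroughly, then tip the seeds into plenty of ice-cold water to limit heating, and rinse five times.

Sterilise for two to three minutes in about 2% sodium hypochlorite, rinse six times and soak for three to four hours. Nick any that remain hard. Spread the swollen seeds on 1% water agar and keep them dark at 4 °C for three days to synchronise them, or a week for recently harvested seed. Move them to 20 °C overnight, with plates inverted for straight radicles.

If some still stall, compare nicked seeds with and without bleach and chilling. Improvement without bleach indicates injury, so shorten that step, while improvement with chilling indicates dormancy. Failure throughout suggests poor viability and calls for another seed lot.

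Sow about twice the number needed and transfer only seedlings with similar radicles, around 1 cm long.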